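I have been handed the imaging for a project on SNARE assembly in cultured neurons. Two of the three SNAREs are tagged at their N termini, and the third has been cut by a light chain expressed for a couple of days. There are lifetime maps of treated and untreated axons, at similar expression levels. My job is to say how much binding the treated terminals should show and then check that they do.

My first thought is none, but FRET only needs two proteins close together. Blocking fusion drains the post-fusion cis complexes, so the shafts should fade. The intact pair stays associated in boutons, probably as binary complexes encouraged by the active zone, though that mechanism is inferred. I'll take each untreated bouton's bound fraction, subtract its neighbouring shaft's, and average. Treated boutons should land at that figure or a little higher, roughly 12–16%. If I find hotspots on blank shafts, and staining shows the substrate is gone, the treatment has worked.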